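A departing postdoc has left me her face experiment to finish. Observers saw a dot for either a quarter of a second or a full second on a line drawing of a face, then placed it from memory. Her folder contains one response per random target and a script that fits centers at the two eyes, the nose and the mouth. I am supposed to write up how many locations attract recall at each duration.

Her script will answer four at both durations, whatever observers do. Relocating its centers would not help me discover extra regions at the lip corners or along the jaw. For now, I can only write that the number was assumed and could be an undercount.

What I need is a density map for each duration, built by serial reproduction. I will launch about 500 chains per condition from uniform positions, feeding every answer to a fresh observer so that weak common biases add up. The delay stays at one second, and the drawing shifts unpredictably before each answer. After about 20 handoffs I will check for stability and keep going if necessary.

Both sets of endpoints get the same Gaussian smoothing, starting at 0.025 of image size. I expect graded concentrations around contours and their junctions, probably simpler with the shorter glimpse, though I must check that for this drawing. I will trust peaks that withstand other widths and a split of the chains, and call them attractors only if neighboring errors agree in direction beyond chance. Each count goes into the paper with its duration and kernel width.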